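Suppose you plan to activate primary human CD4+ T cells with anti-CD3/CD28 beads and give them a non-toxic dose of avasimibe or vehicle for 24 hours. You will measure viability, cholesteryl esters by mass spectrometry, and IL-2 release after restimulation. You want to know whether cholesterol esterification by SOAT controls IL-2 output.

**1. If esters fall, the cells survive and IL-2 changes, is SOAT responsible?**

You cannot yet tell. In these cells avasimibe also suppresses glucosylceramide synthase (GCS), which makes their main hexosylceramide. By 24 hours, plasma membrane hexosylceramide drops sharply and ceramide rises, perhaps as unused substrate or through a separate drug action. Ester and viability readings reveal neither change, so you could mistake a sphingolipid effect for a SOAT effect.

**2. How should you set up the experiment?**

First, find a non-toxic dose of pactimibe that depletes esters as far as avasimibe does. Pactimibe inhibits SOAT without detectably suppressing GCS in these cells.

Next, split each donor's cells among vehicle, avasimibe, pactimibe and the selective GCS inhibitor eliglustat. A GCS knockout can replace eliglustat. PDMP alone cannot, because in some cell lines it also suppresses ceramide kinase activity and makes cholesterol accumulate in lysosomes.

In every arm, measure IL-2, viability, esters, and plasma membrane hexosylceramide and ceramide. To cancel differences in membrane recovery, calculate:

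(hexosylceramide/ceramide in treated cells) ÷ (hexosylceramide/ceramide in matched vehicle)

Inspect each lipid separately too.

If you also want to read GCS activity directly, incubate 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Extract the lipids, separate them by thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.

**3. Which enzyme gets the credit?**

See which comparator reproduces avasimibe's effect on IL-2. If only eliglustat or GCS knockout does, favour GCS. If both SOAT and GCS comparators do, report that both pathways may contribute. If only pactimibe does, and its sphingolipids are unchanged, favour SOAT.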